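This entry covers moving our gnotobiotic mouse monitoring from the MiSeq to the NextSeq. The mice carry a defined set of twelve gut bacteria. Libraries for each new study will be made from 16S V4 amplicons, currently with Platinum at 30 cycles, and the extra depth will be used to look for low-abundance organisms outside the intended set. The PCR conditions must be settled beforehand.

1. **Shortlist AccuPrime and KAPA HiFi.** In simple V4 mixtures at 30 cycles, expect around 1–2% chimeras from these, several times less than from Platinum, Q5 or Phusion. Buying on fidelity alone won't protect you. Chimeras arise during PCR, so a new sequencer won't either.
2. **Amplify a mock of the twelve strains with both candidates and Platinum, at 30 and 25 cycles.** Add the products to a routine run, because optimised reactions might rank differently.
3. **Record yield and denoised error rate.** KAPA makes about half the base errors of AccuPrime, though anecdotally it often gives weak yields and primer dimers.
4. **Run mothur's seq.error against the references, and count the chimeras our caller overlooks.** UCHIME can overlook a tenth to a half at these cycle numbers, and survivors can resemble contaminants.
5. **Take the lowest cycle number that supplies enough library.** The chimeric fraction grows with cycling.
6. **Fix one protocol for the whole study.** Adopt a candidate that clearly lowers chimeras with comparable yield and acceptable errors. Failing that, retain Platinum.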